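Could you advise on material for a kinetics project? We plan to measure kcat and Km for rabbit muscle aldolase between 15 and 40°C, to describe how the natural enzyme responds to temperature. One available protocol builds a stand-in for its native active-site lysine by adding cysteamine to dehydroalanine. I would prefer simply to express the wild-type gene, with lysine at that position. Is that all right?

Yes, express the wild type. Swapping an adduct for lysine needs testing when you hope to preserve an improvement found with the adduct. In the antibody DesAb-Aβ(3–9), for instance, lysine at position 138 lacks the extra inhibition of Aβ42 aggregation that cysteamine confers in vitro.

Your question concerns natural aldolase, so the lysine enzyme is itself the thing you want to study, and there is no chemical gain to carry over. Purify it, measure initial rates across substrate concentrations at each temperature, and fit kcat and Km as usual.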